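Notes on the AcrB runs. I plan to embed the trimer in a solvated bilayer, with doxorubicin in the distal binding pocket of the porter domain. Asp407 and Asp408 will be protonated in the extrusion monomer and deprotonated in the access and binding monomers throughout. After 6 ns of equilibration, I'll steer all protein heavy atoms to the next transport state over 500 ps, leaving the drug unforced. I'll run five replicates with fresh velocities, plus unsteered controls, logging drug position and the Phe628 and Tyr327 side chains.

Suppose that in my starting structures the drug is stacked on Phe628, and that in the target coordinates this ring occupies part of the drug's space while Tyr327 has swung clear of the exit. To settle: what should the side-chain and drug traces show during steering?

The side-chain traces originate in the target coordinates. Because every protein heavy atom is steered, Phe628 and Tyr327 are pulled towards prescribed positions. A restraint on overall RMSD permits some local lag, particularly where the drug obstructs a ring, but that lag should shrink as the target is approached.

The protonation of Asp407 and Asp408 could matter if it changed the forces reaching the pocket. However, these residues lie several nanometres away in the membrane, and the structure that would transmit their influence is itself being driven. Their effect would have to rival the steering force and the direct clash with the drug, which is very unlikely over 500 ps. Fixed protonation could affect local strain and steering work, but should barely alter these traces.

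The motion then passes from Phe628 to doxorubicin, which cannot remain in space the ring occupies. It could slide towards the exit, slip sideways or retreat towards the entrance. Closure of the entrance and withdrawal of Tyr327 favour the first route. The main limitation is time: losing the stack takes only a few ångströms, whereas reaching the central funnel requires a much longer journey past sticky surfaces. The drug can therefore be left behind in the channel with the gate open.

During steering, Phe628 should move into the drug's former space and Tyr327 should swing clear, with similar timing in all five replicates. Doxorubicin should unstack as the ring advances and shift, most likely towards the gate, by roughly a few to ten ångströms, varying more between runs than the side chains do. Complete release is unlikely. Unsteered controls should mostly retain the stack. The side-chain movements and their order reflect the imposed path, so the informative result is the direction and extent of the drug's response.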